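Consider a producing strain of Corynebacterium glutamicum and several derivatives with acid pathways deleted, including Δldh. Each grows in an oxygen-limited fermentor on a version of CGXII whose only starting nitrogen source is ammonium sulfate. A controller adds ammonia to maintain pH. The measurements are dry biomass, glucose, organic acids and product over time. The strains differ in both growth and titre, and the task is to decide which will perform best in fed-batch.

Start with how titre arises. It is approximately the production rate per gram of cells multiplied by biomass integrated over time. A modest titre can therefore mean unproductive cells or too few productive ones. Rejecting poor growers assumes that their biomass cannot be recovered.

Now consider the controller. Neutralising lactate or acetate takes one ammonia per molecule, and succinate takes two. Nitrogen weighs 14 g/mol, so, with acids in mol/L:

Dosed nitrogen (g/L) ≈ 14 × (lactate + acetate + 2 × succinate).

Deleting ldh can cut total acid severalfold. The deletion thus changes the nitrogen feed as well as NAD+ regeneration, and a growth curve cannot separate the two.

Urea supplies nitrogen regardless of acid output. It also yields CO2, which could support NAD+ regeneration through succinate, so a sufficient ammonium balance cannot replace a direct test. The procedure follows from this.

1. Shortlist on titre divided by dry biomass at one common time. Check absolute titre, because small denominators flatter. A poor grower making almost nothing does not merit rescue.
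2. Most importantly, grow parent and candidate in replicate with and without 5 g/L filter-sterilised urea, alongside ammonium sulfate. Keep acid available, as pH may rise early.
3. Hold agitation, aeration and volume constant, since different oxygen supplies can all read zero. Measure delivered ammonia, residual ammonium, organic acids and amino acids.
4. Look for growth and glucose uptake near the parent's with a persisting product advantage. Roughly halved Δldh growth can recover, although succinate and acetate may exceed parental levels.
5. Compare both strains in fed-batch in the restoring medium. Decide on titre, yield and volumetric productivity, expecting a narrower margin than in step 1.

This reasoning does not prove a mechanism, and support for rescue is limited to Δldh in one background. Separate additions of equivalent ammonium and bicarbonate can probe which contribution matters.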